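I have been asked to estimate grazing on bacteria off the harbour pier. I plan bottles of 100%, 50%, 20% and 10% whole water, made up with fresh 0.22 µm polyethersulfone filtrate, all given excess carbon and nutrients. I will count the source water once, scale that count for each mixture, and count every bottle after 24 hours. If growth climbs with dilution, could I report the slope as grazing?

The usual objection is that diluted cells have more food each, but every bottle gets an excess.

What bothers me is that I am treating a separation as complete without measuring both sides. When the sorting property varies within the target, a particular part of it goes the other way. Lipid chemists see this when they wash fat out of an extract with hexane: ceramides partly leave with the fat while phospholipids stay.

My sorting property is cell size, and the fraction I am assuming to be empty goes straight back into the bottles. Its cells would be scored as new growth, most heavily at the greatest dilution. I could get a convincing slope with no grazing at all.

Coastal filtrate normally carries about a tenth of the prokaryotes, 9-15% with this membrane. At 12%, my 20% bottle really starts near 30%, adding about 0.4 per day to its apparent growth. Those extra cells are also smaller and richer in groups such as Pelagibacterales, so dilution changes the community.

I will count the filtrate and every mixture at time zero, with the threshold low enough for dim cells, and incubate a filtrate-only bottle. Then I will calculate ln(Nₜ/N₀)/t from measured counts and regress it on the whole-water fraction.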